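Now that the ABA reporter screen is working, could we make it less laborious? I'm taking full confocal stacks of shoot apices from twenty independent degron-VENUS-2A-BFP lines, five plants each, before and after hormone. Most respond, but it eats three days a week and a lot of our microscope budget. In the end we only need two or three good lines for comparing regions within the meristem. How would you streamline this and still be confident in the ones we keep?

I'd stop taking full stacks of all twenty lines and use the data you already have to shortlist five or six. Rank them on nuclear BFP across the whole meristem, baseline VENUS comfortably above background, and a consistent response between plants. Drop any with patchy expression or abnormal growth. Don't simply take the brightest or the biggest responders, since you need a signal that can move either way in every region.

For lines you haven't imaged yet, check seedlings on a fluorescence stereoscope or widefield microscope to discard dim or silenced ones. Roots are handy for a quick ABA test, but they won't predict meristem performance, so follow with a brief look at two apices per line. Meanwhile, score about 100 T2 seedlings for 3:1 segregation of the marker to favour single-locus insertions.

For the shortlist, image three apices per line before treatment and at one time point afterwards, using the dose and timing that already work. A 512 by 512 stack at 2 µm steps through the top 20 to 30 µm is enough for ranking. Mount several apices in one dish, save their stage positions, stagger the treatments, and keep the settings fixed with neither channel saturated. Include mock-treated apices, because dissection and drying can raise ABA by themselves. This should fit into one or two sessions.

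Save the full stacks for the best three, with about five plants per treatment, a mock and a subsaturating dose, repeated on a second day. Keep lines that show the same regional pattern from independent insertions and hold their expression in the homozygous T3.

Before interpreting regional differences, compare them with a degron-dead control, because depth and growth rate can shift the ratio too. With pRPS5a-driven VENUS-2A-TagBFP, the ratio dips at the centre of the Arabidopsis inflorescence meristem even without a degron, so all your lines could agree on a dip that isn't ABA. Your design needs its own baseline, so start a control now with the same promoter, fluorophores, linker and localisation, plus a degron-free version in case it silences. Image it identically, and claim higher central signalling only if the sensor's centre/periphery ratio is clearly below the control's.

If confocal time is still tight, do the shortlist on a widefield system using whole-apex ratios, after checking that it distinguishes a known good line from a poor one. Keep seed from the runners-up in case a favourite silences.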